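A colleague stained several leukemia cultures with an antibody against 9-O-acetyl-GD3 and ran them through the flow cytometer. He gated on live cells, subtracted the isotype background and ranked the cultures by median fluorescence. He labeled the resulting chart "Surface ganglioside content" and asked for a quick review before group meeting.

The label should read "Antibody binding," because proteins may supply an unknown share of this signal. Antibodies of this kind, D1.1 included, recognize a glycan and reveal many protein bands in pre-B acute lymphoblastic leukemia lysates. One lies near 75 kDa, and another, near 100 kDa, is attributed to sialylated nucleolin. He should blot his own cultures with the staining antibody, since patterns may vary and protein-bound 9-O-acetyl sialic acid can withstand electrophoresis and transfer. Ranking ganglioside content requires lipid extracts, prepared without alkali and analyzed by thin-layer immuno-overlay or mass spectrometry.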